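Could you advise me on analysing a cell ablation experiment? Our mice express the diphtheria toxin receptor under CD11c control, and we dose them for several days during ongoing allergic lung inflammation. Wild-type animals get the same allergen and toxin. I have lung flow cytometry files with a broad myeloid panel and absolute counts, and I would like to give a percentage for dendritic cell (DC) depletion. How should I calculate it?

Counts like yours arise from two opposing changes. Toxin removes conventional DCs, while CD64+ inflammatory DCs can accumulate beyond control levels, perhaps through precursor recruitment, although that is untested. Both sit inside the MHCII+CD11c+ gate, and the CD11b+ gate likewise mixes cDC2s with inflammatory cells. Either total can therefore suggest zero depletion when treatment has worked.

Give a percentage for each subset instead. Gate out macrophages with a marker combination that preserves CD64+ DCs. Identify XCR1+ cDC1s, then separate the CD11b+ cells into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Define Mgl2+ cDC2s against your inflamed controls.

Percentage depletion is 100 × [1 − (mean treated count / mean control count)]. Lead with cDC1s and Mgl2+ cDC2s, and show inflammatory DCs and totals alongside. Reduced plasmacytoid DCs and alveolar macrophages provide further confirmation that the toxin acted.

Full compensation rests on narrow evidence from the Cd11c.DOG strain. To see whether it happens in yours, add up the changes in all non-overlapping subsets, including leftover cells, and compare the gains with the losses.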